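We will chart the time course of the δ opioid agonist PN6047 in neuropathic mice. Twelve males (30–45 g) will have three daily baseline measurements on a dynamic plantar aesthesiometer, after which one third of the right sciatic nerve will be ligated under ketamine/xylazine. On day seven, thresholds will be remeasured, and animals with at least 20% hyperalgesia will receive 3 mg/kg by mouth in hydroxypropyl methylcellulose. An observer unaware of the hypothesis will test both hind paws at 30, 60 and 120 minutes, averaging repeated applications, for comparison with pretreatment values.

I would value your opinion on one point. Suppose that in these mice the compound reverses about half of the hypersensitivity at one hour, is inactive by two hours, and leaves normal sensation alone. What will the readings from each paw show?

I'll work through what these mice meet besides the drug. Hydroxypropyl methylcellulose is an essentially unabsorbed thickener with no expected analgesic action. Its viscosity might slow absorption slightly, but that is already included in the time course we are supposing.

The gavage deserves more thought, because restraint can cause stress-induced analgesia, and the comparison is with pretreatment values. To imitate the drug, it would have to erase half the deficit a full hour later. After brief, competent dosing, I expect any such effect to be small and largely gone by 30 minutes, and it would tend to raise thresholds in both paws. A vehicle group would measure it directly, but I don't expect it to alter the pattern.

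Ketamine and xylazine are both analgesic, but they clear over hours, so neither should matter on day seven. The filament itself could sensitise a paw through repeated application, although spaced, gradually rising forces that stop at withdrawal should cause little drift compared with the nerve injury.

I therefore expect the right paw to start day seven at least 20% below its baseline withdrawal force. It will probably be rising at 30 minutes, though the supposition doesn't fix that value. At 60 minutes it will sit about halfway between its pretreatment and presurgery thresholds, and at 120 minutes it will be back near the pretreatment value. As a rough illustration, a baseline of 8 g that falls to 4 g after ligation would read about 6 g at one hour and 4 g at two hours. The left paw should stay near its own pretreatment value throughout, about 8 g in this example, with only ordinary scatter. The gap between the paws will thus narrow by about half at one hour and then reopen.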